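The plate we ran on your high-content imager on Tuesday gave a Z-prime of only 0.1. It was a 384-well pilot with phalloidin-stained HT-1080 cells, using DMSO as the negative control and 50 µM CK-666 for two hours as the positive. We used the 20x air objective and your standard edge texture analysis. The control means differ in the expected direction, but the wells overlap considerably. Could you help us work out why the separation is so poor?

The likeliest cause is that the standard edge texture score captures only part of the CK-666 phenotype. Start by comparing about ten images per control and plotting a plate heat map, then work through these possibilities.

1. If the cells look clearly different, change the analysis. Check that the masks include the faint lamellipodia, then try phalloidin intensity in the outer 1 to 2 µm relative to the interior, plus area and solidity. Use well medians, and validate any combined score on separate wells.
2. If they look similar, the treatment is probably too weak, as 50 µM can give partial inhibition. Test fresh CK-666 at 50, 100 and 200 µM for one hour with matched DMSO. Serum can also weaken inhibition, so check whether 0.1% FBS helps your edge readout, giving it its own DMSO wells and watching for detachment.
3. If scores track cell count, or controls have few lamellipodia, adjust the seeding. Try 1,000 to 2,000 cells per well on fibronectin and analyse at least 200 with free edges.
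4. If scores follow position, suspect evaporation, dispensing or focus. Interleave the controls, avoid the outer wells and fix by adding formaldehyde directly to the medium.

The 20x objective should be adequate. Reanalyse Tuesday's images first, then run at least 16 wells per condition. If Z-prime stays below about 0.4, try letting cells spread for 30 to 60 minutes in the drug, which synchronises lamellipodium formation.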